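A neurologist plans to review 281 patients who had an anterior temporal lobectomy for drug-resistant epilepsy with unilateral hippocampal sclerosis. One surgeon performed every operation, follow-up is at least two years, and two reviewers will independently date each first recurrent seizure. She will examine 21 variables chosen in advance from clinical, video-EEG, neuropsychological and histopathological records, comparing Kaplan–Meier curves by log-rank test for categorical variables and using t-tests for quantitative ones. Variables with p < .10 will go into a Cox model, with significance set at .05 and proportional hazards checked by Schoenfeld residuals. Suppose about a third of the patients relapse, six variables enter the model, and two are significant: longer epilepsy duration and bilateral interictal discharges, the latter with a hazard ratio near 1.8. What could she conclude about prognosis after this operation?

My first thought is whether the data can support the model. A third of 281 gives about 94 relapses, or roughly 15 per variable entered, which is reasonable, although choosing six from 21 will make the surviving effects look somewhat stronger than they are.

I wonder next whether screening at p < .10 lets in weak variables that distort the result. To displace or create a predictor, an added variable would need a substantial correlation with it. A weak, largely unrelated variable mostly costs a little precision, and a stricter cutoff would be more likely to exclude a real confounder. Duration does overlap with age at onset and age at surgery, so I would interpret it with those in mind, but the cutoff itself gives me little reason to doubt the findings.

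The t-tests also make me pause, because they ignore time to relapse and unequal follow-up. If the earliest patients had both longer epilepsy and longer observation, duration could pass the screen unfairly. However, everyone has at least two years of follow-up, when much of the recurrence occurs, and the Cox model then accounts for time at risk. The likelier cost is overlooking a modest predictor, which univariable Cox screening would readily check.

So I think she can conclude that about two thirds of these patients remained free of seizures during follow-up, and that longer epilepsy duration and bilateral interictal discharges independently predicted recurrence among the variables modelled. Provided the Schoenfeld checks are satisfactory, bilateral discharges carry about an 80% higher hazard of relapse, which is not the same as an 80% higher probability. She should give Kaplan–Meier estimates at fixed times for counselling. These are credible prognostic associations from one surgeon's series, though they neither prove that earlier surgery improves outcome nor justify refusing surgery to patients with bilateral discharges.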